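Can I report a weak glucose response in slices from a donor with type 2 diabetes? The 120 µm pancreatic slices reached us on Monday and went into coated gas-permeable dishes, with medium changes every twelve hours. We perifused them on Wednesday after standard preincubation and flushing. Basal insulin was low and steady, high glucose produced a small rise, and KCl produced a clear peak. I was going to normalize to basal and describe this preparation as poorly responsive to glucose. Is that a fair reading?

Yes, that is fair. A weak response can mislead when slices are tested on the day they are cut or delivered. Cutting, and probably transport, suppresses secretion for a while, and routine washout does not seem to undo it, so about a day of well-oxygenated culture is advisable first. Your slices had two days on gas-permeable dishes between Monday and Wednesday. You have no timing reason to discount or repeat the run.

Analyze it as you intended. For each chamber, divide the insulin in every fraction by the mean of the basal fractions, then calculate the area under the curve during high glucose. Show absolute secretion alongside it. Your low, steady basal values argue against leakage dragging down the index, and the KCl peak shows that the cells can release insulin when depolarized.

State the culture conditions and the time since delivery in your methods. Keep the conclusion to this preparation, because donors vary widely. One donor cannot establish that diabetes caused the weak response, and slices need not match secretion in vivo.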